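Can a standard test pick the wrong winner? A drug dispersed in an acid-resistant polymer can outperform its crystalline form in simulated intestinal fluid, yet lose that advantage at the lower pH found in fed monkeys. The polymer barely dissolves there, probably allowing crystallisation. A ranking obtained at one setting may hold only there.

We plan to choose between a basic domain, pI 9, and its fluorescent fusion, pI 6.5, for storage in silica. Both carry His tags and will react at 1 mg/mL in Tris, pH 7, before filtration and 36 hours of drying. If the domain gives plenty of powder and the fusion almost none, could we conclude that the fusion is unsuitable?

Here too, dissimilar candidates get one test, which rewards whichever is more at home in it.

| Part | Drug release | Silica coating |
|---|---|---|
| Candidates | Dispersion and crystals | Domain and fusion |
| Fixed setting | Fluid pH | Tris, pH 7 |
| Likely error | Dispersion overrated | Fusion underrated |

Rejecting the fusion could therefore waste a usable construct. Proteins that are acidic or near-neutral overall can escape collection in Tris whatever basic domains they contain, probably because they attract silica weakly. Magnesium is a poor rescue, giving more precipitate with most protein still uncaptured.

Repeat at 1 mL in 50 mM glycine, pH 7.4, beside a Tris control. Glycine can give nearly complete capture, though its generality is uncertain. After an hour, spin and wash, then judge the fusion by capture: 1 − (protein in supernatant and wash)/(input).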